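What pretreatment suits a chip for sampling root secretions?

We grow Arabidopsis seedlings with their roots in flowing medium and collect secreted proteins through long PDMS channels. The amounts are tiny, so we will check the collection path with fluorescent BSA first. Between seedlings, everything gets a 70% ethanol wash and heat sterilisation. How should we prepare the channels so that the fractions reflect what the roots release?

Block them with the MPC polymer Lipidure-CM5206, made up to 0.5 wt% in nine volumes of chloroform per volume of ethanol. Plain ethanol is tempting, but the walls may stay as sticky as before. Chloroform swells PDMS and probably locks the polymer in, giving protection that survives your kind of cleaning.

Flush bonded channels briefly in a fume hood with glass and PTFE equipment. Dry until their weight stabilises, then sterilise and rinse before introducing roots. Evidence beyond albumin is lacking, so also spike in a protein you care about and measure its recovery.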